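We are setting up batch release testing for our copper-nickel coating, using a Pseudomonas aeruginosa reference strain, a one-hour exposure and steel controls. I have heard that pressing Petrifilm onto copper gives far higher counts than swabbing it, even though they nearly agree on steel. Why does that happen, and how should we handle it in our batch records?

The gap is real for some strains, often several hundred-fold, but its cause is unsettled. Petrifilm's medium and incubation alone do not account for it. Injured cells might recover on the gel yet die during swab handling. Swabs might also release fewer survivors or carry over active copper, and dilution scaling or detection limits could contribute.

Whatever the cause, the ratio shifts too much to convert counts. Choose one method now for every batch and steel control, write it into the release specification, and keep results from the other in a separate record.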